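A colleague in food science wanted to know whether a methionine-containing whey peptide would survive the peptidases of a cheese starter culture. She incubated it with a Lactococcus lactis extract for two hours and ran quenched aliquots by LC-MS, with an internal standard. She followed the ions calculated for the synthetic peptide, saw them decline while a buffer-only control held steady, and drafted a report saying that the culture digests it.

The conclusion is premature. Methionine oxidation moves a peptide out of the monitored ion channels without cutting it, and oxidized forms can approach half the total in two hours. Her control cannot exclude this, because oxidation may depend on the extract. The evidence for such dependence is limited, so she should examine the digests themselves.

She needs full scans of the first and last samples, looking for fragments and for full-length peptide heavier by 16 or 32 Da. She should then record every full-length form in every aliquot, using the same charge states and integrating each at its own retention time. Sulfoxides usually elute earlier.

The essential change is to calculate R = (unmodified area + all oxidized areas)/internal standard area. Percent uncleaved is 100 × R(t)/R(0). If this drifts as oxidation rises, she should check relative responses with an oxidized standard.

A falling total with growing fragments would justify her report. A flat total without fragments would support survival, provided the extract cleaves a known substrate. The oxidized fraction should be reported separately.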